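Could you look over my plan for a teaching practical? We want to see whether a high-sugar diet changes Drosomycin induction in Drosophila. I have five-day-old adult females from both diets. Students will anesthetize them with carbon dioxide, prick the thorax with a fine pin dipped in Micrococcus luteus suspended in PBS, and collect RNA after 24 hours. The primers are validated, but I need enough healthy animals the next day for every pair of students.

The standard technique is to prick with an aqueous inoculum, and its weakness appears in early third instar larvae. When their soft, pressurized bodies are punctured in a watery drop, gut and fat body often spill out, so they are wounded under mineral oil. You are using adults, whose rigid thorax does not expel organs through a small pinhole. Go ahead as planned.

1. Anesthetize small batches, keeping carbon dioxide exposure short and equal.
2. Dip the pin in well-mixed suspension before each fly, and prick the side of the thorax shallowly.
3. For each diet, include unpricked flies and flies pricked with a separate pin dipped in sterile PBS.
4. Return them to their assigned food, leaving the vials on their sides until they wake.
5. At 24 hours, record deaths and extract RNA from replicate pools of living flies.
6. Normalize Drosomycin to a stable reference transcript, and compare induction over sterile injury between diets.

Let students practice on spare flies first, because deep jabs will cost you survivors.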